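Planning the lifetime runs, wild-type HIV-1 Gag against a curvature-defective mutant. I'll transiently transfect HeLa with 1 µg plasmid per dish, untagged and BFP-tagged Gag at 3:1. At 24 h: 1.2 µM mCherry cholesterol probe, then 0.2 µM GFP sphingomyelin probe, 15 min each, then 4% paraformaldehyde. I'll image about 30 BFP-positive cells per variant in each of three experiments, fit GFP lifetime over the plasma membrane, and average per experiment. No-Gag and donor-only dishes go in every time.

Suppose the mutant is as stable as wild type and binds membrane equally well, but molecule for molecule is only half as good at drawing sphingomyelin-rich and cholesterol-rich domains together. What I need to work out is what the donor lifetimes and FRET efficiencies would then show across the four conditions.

Closer domains put more mCherry within reach of GFP, shortening its lifetime, with efficiency E = 1 − τ/τ(donor-only). Some probes will be neighbours without Gag, so the mutant's deficit applies only to the increase above that baseline.

Gag expression will vary widely between cells, but to distort the comparison it would have to differ systematically between variants. With the same DNA dose, stability, membrane binding and BFP selection, there is no reason it should. Across about 90 cells per variant in three transfections, it mainly adds scatter.

These values are purely illustrative and assume a roughly proportional response.

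| Condition | Lifetime (ns) | Efficiency |
|---|---|---|
| Donor-only | 2.40 | 0% |
| No Gag | 2.28 | 5% |
| Mutant | 2.16 | 10% |
| Wild type | 2.04 | 15% |

Lifetime should therefore fall from donor-only to no Gag to mutant to wild type, with efficiency rising in the same order and the mutant roughly midway between no Gag and wild type.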